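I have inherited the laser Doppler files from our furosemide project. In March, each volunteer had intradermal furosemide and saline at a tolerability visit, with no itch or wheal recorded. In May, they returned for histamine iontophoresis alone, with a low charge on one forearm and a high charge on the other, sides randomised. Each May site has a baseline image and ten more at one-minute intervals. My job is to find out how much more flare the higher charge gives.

Do those injections matter for my comparison? The blank itch and wheal records would not settle that, because an imager can pick up a sizeable flare without either. I would expect about 3 cm² just from putting 100 µl of saline into the dermis, and 3–4 cm² more with 1 mg furosemide. Had histamine followed within minutes, I would need to measure that contribution before making sense of the challenge.

But the injections were in March and these images are from May. An acute injection flare would have gone long before, and nothing was injected on the imaging day. I can treat this as a straightforward paired comparison.

1. I will match each person's two arms to the randomisation sheet and look through the images for movement artefacts.
2. I will give each site its own threshold, equal to its May baseline pixel mean plus two standard deviations.
3. In every later image, I will count the adjoining pixels above threshold around the electrode site and multiply by pixel area. I will flag any flare that reaches the image edge, since its area would be underestimated.
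4. I will calculate high charge minus low charge for each person at each minute and plot the time course.
5. I am choosing the ten-minute difference as the main outcome now, before looking. I will report its mean and a paired 95% confidence interval, counting each volunteer once.
6. I will summarise any histamine itch and wheal records separately.

There is no injection background to subtract. If the project later gives furosemide immediately before histamine, I will ask for drug-only and saline-only sites. Results elsewhere are mixed, so whoever runs that stage should check my rough figures on our own imager. The files I have are enough for today's question.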